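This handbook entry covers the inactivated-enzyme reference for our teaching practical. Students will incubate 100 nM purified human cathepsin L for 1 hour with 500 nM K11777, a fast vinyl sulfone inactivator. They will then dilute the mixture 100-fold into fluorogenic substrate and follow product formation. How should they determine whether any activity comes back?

1. Check the inhibitor type. Some unsaturated esters let cathepsin L recover when diluted after 1 hour but barely at all after 12, so they need both preincubations. K11777 in fivefold excess abolishes recovery within the first hour, leaving nothing for a longer wait to remove.
2. Incubate a solvent-only tube alongside, because the enzyme also loses activity unaided.
3. Dilute both tubes and divide the treated sample's final steady rate by the control's to obtain recovery. Expect essentially zero.

Keep the 1-hour incubation and run the practical as planned.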